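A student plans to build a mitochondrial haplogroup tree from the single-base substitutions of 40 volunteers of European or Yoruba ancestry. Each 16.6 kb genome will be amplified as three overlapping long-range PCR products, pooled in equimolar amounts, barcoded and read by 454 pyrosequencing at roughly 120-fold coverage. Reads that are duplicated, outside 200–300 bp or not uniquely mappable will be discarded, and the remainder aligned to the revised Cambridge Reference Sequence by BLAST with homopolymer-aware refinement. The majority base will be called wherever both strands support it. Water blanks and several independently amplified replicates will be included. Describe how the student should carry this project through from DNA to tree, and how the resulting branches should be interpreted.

Let's follow one mitochondrial circle. It waits in buffer, then is repeatedly melted and copied, sheared, barcoded and amplified on a bead. It cannot respond to any of this, and its sequence is stable. Occasional copying errors remain minorities at 120-fold coverage. Could a nuclear lookalike travel with it? Long amplicons and abundant mitochondrial template make it very unlikely to win the majority call.

Our molecule then meets a European reference, which might penalise Yoruba reads. But even roughly 100 differences per genome means only one or two per read, and several times that would still align. Misalignment is mainly confined to homopolymers and indels, which we can mask.

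So we proceed as planned. We check blanks, amplify, pool, sequence, filter and align, allowing for the circular junction. We confirm replicate agreement, mark unsupported positions as missing, and mask the unstable C tracts near 310 and 16189. We then assign haplogroups and build a maximum-likelihood tree, rooted with an outgroup such as Neanderthal, since the reference is just a modern H lineage.

We expect Yoruba sequences mostly across deep L1, L2 and L3 branches, with European H, U, J, T and relatives within N, itself nested in L3. These branches trace maternal descent, not overall ancestry.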